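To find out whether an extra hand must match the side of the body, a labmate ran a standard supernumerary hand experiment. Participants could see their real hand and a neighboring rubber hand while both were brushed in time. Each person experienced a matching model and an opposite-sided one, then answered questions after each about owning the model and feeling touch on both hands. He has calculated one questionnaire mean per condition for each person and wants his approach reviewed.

Comparing those overall means is the natural first move, but it could miss a real effect of side. An opposite-sided model can lower ownership while leaving the sense of being touched on both hands nearly intact. The touch answers then add noise and little signal. In a modest sample, that can roughly halve the chance of detecting the difference.

He should return to the individual answers and build the primary score from ownership items alone, favoring wording that fits either side. For each participant, he should subtract the opposite-sided score from the matching score, then test the mean of these differences against zero with a t-test. The report should disclose this change of scoring.

Duplicated touch belongs in a separate, secondary analysis. High ratings with the opposite-sided model would show neither that it was owned nor that the control failed. Support for preserved touch is still thin, and a small decline is possible. To call it unchanged, he needs an equivalence test with bounds chosen before he examines that difference.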